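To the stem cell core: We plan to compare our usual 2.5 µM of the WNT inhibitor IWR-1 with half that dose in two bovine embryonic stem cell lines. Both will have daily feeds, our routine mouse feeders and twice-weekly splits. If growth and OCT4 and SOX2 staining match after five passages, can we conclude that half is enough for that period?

Finding no difference can mislead when a test leaves out whatever a supplement protects against. IWR-1 probably counters WNT from feeders, and on vitronectin with FGF2 and Activin A these cells can keep both markers without it, unless WNT is deliberately activated. Laboratories differ on that, so anyone changing substrate should check by withdrawal with and without an agonist.

Your comparison, however, keeps the feeders. The lower dose will face the conditions that make the inhibitor necessary, for long enough that complete withdrawal would erase the markers. Run it as planned, and take matching results to mean that half suffices for those lines over five passages.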